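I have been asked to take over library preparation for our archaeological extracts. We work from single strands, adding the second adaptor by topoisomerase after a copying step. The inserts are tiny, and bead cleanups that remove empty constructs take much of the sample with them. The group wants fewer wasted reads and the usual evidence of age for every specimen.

My first thought is a uracil-bearing adaptor, cleaved with uracil-DNA glycosylase (UDG) and APE 1 before PCR. But our evidence of age is itself uracil. Would the copy keep it safe? I cannot count on that, since the copy gains its second adaptor only at fill-in, when its template may already be cut. The 3′ C-to-T rise can vanish, and I would get no warning from yield, mapping rate or the 5′ curve.

So I will put an abasic dSpacer where that uracil would go, near the 5′ end of a short first adaptor, ordered 5′-phosphorylated and HPLC-purified. After ligation, Taq copying, second adaptor attachment and cleanup, I will go straight into a uracil-tolerant PCR mix with neither digestion enzyme. Five minutes at 72°C before denaturation will fill the nick.

The price is weaker dimer suppression at very low input. Serial dilutions will locate that limit, and a blank will test whether I can really do without APE 1. Before processing everything, I want shallow sequencing to show C-to-T rising at each end.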